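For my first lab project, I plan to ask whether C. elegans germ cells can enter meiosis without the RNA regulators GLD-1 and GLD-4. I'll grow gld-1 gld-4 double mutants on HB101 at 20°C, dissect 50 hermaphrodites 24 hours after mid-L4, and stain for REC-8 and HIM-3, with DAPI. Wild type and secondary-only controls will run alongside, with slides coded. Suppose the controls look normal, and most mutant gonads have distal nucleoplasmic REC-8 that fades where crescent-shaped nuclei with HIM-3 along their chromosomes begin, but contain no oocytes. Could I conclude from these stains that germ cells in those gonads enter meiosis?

The claim at issue is meiotic entry, so the question is whether these markers still report entry in a gld-1 gld-4 background.

In wild-type gonads, under the usual staining conditions, nucleoplasmic REC-8 marks proliferating cells. As cells enter meiotic prophase, that diffuse signal fades, HIM-3 loads onto chromosome axes, and the chromatin clusters into a crescent. One concern is that losing RNA regulators could alter marker abundance without changing cell state. That might explain fading REC-8 or diffuse HIM-3 alone. It would not readily explain HIM-3 assembled along chromosomes together with nuclear polarization, which are structural features of meiosis, appearing just where REC-8 changes.

A second concern is that mitotic or dying nuclei might be mistaken for crescents in DAPI. Neither would be expected to form an orderly zone with HIM-3 axes. Staining artefacts are similarly unlikely, given normal wild-type and secondary-only controls and a distal REC-8 signal showing that antibody reached the mutant tissue. Coded slides and a pattern present in most of 50 animals limit the influence of selective scoring.

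The absence of oocytes might seem contradictory, but oocyte formation requires much more than entry. GLD-1 is needed for progression through oogenic prophase, and germ cells lacking it can enter meiosis, then leave it and resume mitosis. Later arrest or proximal proliferation would therefore leave the evidence for entry intact. Whether the alleles remove all protein activity bears on the broader claim that both regulators are dispensable, but does not alter what these nuclei are doing.

There is little risk of misreading the pattern described. The stains would support the conclusion that germ cells in those gonads enter meiotic prophase, without implying that they complete meiosis, and the experiment can go ahead as planned.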